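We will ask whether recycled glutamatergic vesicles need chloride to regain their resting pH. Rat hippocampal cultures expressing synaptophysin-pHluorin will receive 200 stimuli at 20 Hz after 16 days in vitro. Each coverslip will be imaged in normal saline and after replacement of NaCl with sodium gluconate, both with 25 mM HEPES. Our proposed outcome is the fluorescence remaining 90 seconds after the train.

Residual fluorescence in gluconate alone will not count as evidence of a requirement. In low chloride, final vesicle pH becomes sensitive to the buffer trapped during endocytosis, so equal HEPES is an insufficient control.

We will therefore test chloride, gluconate and methanesulfonate, each with 5 and 25 mM HEPES, applied shortly before imaging. Boutons labelled by a luminal VGAT antibody will be analysed separately.

Traces will be scaled from baseline (0) to the end of stimulation (1) and fitted with an exponential with a free plateau. To isolate acidification from endocytosis, we will apply pH 5.25 MES saline immediately after separate trains and fit the protected signal, sampled at 5 Hz. Unstimulated quenches will give background and exchange speed.

Only effects shared by both substitutes at both buffer concentrations will be assigned to chloride. If methanesulfonate or reduced HEPES removes the plateau while slowing remains, we will conclude that chloride accelerates acidification and that the endpoint depends on buffering. This expectation rests on limited evidence. A plateau throughout would prompt tests of retrieval, free calcium and a true chloride requirement.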